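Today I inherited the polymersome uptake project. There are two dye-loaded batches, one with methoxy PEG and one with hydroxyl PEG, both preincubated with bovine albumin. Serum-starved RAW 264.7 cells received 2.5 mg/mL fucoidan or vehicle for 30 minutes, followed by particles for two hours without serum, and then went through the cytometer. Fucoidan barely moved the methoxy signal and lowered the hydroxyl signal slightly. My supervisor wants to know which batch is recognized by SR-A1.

What catches my eye is that every particle in this experiment carried albumin, so nothing shows what fucoidan does to uptake of the polymersome itself. In these cells without serum, a saturating dose increases uptake of bare polymersomes with either end group. If the baseline went up, an unmoved methoxy signal could contain real inhibition, and the small hydroxyl drop could understate it.

Here is how I'll redo it.

1. Each chemistry gets four arms: bare with vehicle, bare with fucoidan, coated with vehicle and coated with fucoidan. This is the essential change. I'll wash the cells and exclude serum so that the bare particles pick up no protein.
2. I'll titrate up to saturation on both forms, since inhibition may appear only at the top dose.
3. From each median I'll subtract that of identically treated cells without particles. For every biological replicate, R is the corrected fucoidan median divided by the corrected vehicle median.
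4. I'll fit log fluorescence against coating, fucoidan and their interaction, with replicate as a block. The interaction is the test I care about. R(coated)/R(bare) can summarize it, but it assumes equal enhancement and isn't a validated receptor share.

Bare up and coated down would support recognition of adsorbed albumin. Bare up and coated level would leave concealed blockade possible. Both up by a similar factor would offer no evidence of recognition.

At the working dose I'll stain for viability and surface SR-A1. I also want circular dichroism, because hydroxyl PEG can unfold albumin more than methoxy despite being more polar, and zeta potentials, because protein can raise uptake by screening negative charge. A blocking antibody will test the receptor's identity.

Nobody knows why the enhancement happens, and the evidence for it is narrow. My own bare arms will have to tell me how large it is.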